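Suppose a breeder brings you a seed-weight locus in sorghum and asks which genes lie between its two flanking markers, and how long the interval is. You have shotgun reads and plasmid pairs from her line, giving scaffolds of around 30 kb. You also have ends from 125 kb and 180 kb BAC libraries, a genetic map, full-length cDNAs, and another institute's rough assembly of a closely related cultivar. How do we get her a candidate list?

Her list depends on which scaffolds we put between those markers. You may want to reach for the BACs, but each pair lands four to six scaffolds away. The first scaffold joins the sixth, the second joins the seventh, and we get separate chains occupying the same stretch. Genes on a chain without a marker drop off her list. Lay the chains end to end, and the interval grows too long. Even plentiful ends will not reliably fix that, so we must establish neighbors first.

Begin by finishing the plasmid scaffolding, working from small inserts to large. Throughout, demand two pieces of evidence for each join.

Next comes the step that matters most. Take the other cultivar's assembly, confirm that it was built independently, and check collinearity against the genetic map. Its roughness is acceptable because it usually continues where ours breaks. Align the two, choosing an identity threshold from their divergence in single-copy sequence. Chain strong hits into unique anchors by dynamic programming, tolerating small gaps where repeats differ.

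Wherever anchors put our scaffolds one after another on a single scaffold of theirs, join ours. Take the order, the orientation and an approximate gap. Take no bases, because the breeder needs her own line's alleles.

Now add the 125 kb library, then the 180 kb library, and then anchor to the map.

Before reading off genes, compare the total span with a genome size calculated from the starting scaffolds and unassembled reads. A big surplus suggests that chains still interleave. Plot genetic against physical marker positions, count cDNAs aligning whole to mapped sequence, and make sure the unplaced pieces are gene poor.

Then give her the list and an approximate length. The approach rests on narrow evidence, and borrowed order can conceal a real inversion, so check marker order especially closely around her locus.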